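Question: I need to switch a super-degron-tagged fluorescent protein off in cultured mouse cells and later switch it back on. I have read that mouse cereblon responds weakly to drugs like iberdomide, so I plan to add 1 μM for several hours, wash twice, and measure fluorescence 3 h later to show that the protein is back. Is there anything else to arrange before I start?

Best answer: Drop to about 10 nM for 6 h, because the dose determines whether recovery lasts. After 0.1–1 μM, tagged EGFP rises at 3 h but falls again by 6 h despite a second wash, so your single reading would mislead you. Even with wild-type mouse cereblon, 10 nM depletes almost as quickly, and roughly 70% of baseline returns within 3 h and persists the next day. Measure at 0, 3, 6 and 24 h after washout against washed vehicle controls. If the later values sag, reduce the dose further.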